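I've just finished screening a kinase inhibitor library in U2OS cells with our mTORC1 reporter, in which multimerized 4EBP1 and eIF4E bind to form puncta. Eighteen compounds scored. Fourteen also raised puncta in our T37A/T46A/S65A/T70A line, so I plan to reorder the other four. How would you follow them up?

Keep all eighteen. That four-alanine reporter still gains puncta when mTORC1 is inhibited, probably through other phosphorylation sites, so it is not always on and cannot filter your hits. The fourteen may include your best inhibitors.

Results from other labs are inconsistent, so begin by checking your line against wild type with vehicle and 50 nM Torin1 for about 12 hours.

Then mutate its remaining serines and threonines to alanine for a constitutive control. Swapping the RAIP motif for alanines is another route, though less well explored. Require equally high scores with and without Torin1, counting cells with over ten puncta at matched fluorescence, about 50 per replicate in triplicate. Also confirm that mutating only the other serines and threonines preserves a normal response.

Retest the hits on nonbinding Y54A/L59A to catch aggregation, which an already saturated control could mask. Finally, classify all eighteen by immunoblotting endogenous phospho-S6K and phospho-4EBP1, as puncta also reflect phosphatase activity. Let those results decide what you order.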